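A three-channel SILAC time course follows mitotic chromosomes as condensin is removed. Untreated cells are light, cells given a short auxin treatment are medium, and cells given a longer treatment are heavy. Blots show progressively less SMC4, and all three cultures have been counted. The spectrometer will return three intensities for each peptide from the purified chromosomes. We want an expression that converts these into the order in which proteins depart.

Start with what reaches the instrument. In channel t, a chromosomal protein gives intensity I_t = k × N_t × y_t × a_t. Here k is the peptide's response, N is the cell number, y is the DNA recovered per cell, and a is the protein bound per unit DNA. Relative to untreated cells,

R_t = (N_t y_t / N_0 y_0) × (a_t / a_0).

We want the last factor. Mixing equal cell numbers cancels N but leaves y, because a common tube cannot make weak chromosomes survive like sturdy ones. Condensin depletion can roughly halve recovery. If recovery worsens with treatment time, a protein that never leaves will trace a convincing departure curve.

Dividing by histone H4 would cancel y if all signal followed chromosome yield. Co-purifying material need not, and an unchanged contaminant divided by 0.5 appears doubled. This may be why arithmetic alone can fail. We therefore equalize N × y, the recovered DNA, at the bench.

1. Use treatment times that each allow about 80% mitotic cells, and grow extra treated cells.
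2. Purify the three populations separately and identically, pooling about three preparations for each.
3. Read each DNA concentration c_t with PicoGreen, in the linear range and before SDS is present.
4. Let the smallest pool set the mass m, combine volumes m/c_t, and process them together.
5. Verify that core histone ratios are near one in both treated channels. If they are not, recheck the DNA and consider a true histone change.
6. Plot log2(R_protein,t/R_H4,t) against time, and compare when proteins fall.

Separate isolations add their own errors, so subtle differences in timing must recur in independent pools. Weakening has been inferred rather than measured directly, so record y at each time. Since a describes surviving chromosomes only, confirm the order by imaging intact cells.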